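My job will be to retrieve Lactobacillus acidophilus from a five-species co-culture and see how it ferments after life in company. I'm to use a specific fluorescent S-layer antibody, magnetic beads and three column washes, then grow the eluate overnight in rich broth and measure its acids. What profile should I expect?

I'd be treating a recovered fraction as a single thing. But separations move whole objects, including whatever is stuck outside, and the extras get the object's name. Loose pigment follows photosynthetic complexes through purification in this way, and is then read as built in.

My equivalent would be other species adhering to the lactobacilli, probably by surface proteins. Even at around 1%, they could multiply overnight. So I expect mostly lactate, possibly with foreign products that I'd mistake for altered metabolism.

Antibody specificity won't prevent this, but trypsin can detach the neighbours while keeping fluorescence and capture. After bead binding I'll wash off any serum, digest in 0.25% trypsin-EDTA for 15 minutes at 37 °C, and only then load the column. Since the evidence covers one strain and antibody, I'll compare recovery against an undigested half, and plate and sequence both eluates before trusting the acids.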